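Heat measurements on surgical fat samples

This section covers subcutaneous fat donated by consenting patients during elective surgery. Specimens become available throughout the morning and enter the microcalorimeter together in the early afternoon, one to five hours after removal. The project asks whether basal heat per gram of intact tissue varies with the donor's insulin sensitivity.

These steps are adapted from mouse tissue, where the evidence is limited. Complete the validation in step 7 before relying on them for human samples.

1. Send collection medium to the operating room at 37 °C. Use high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, so that the tissue has fuel and buffering from the outset.

2. Cut pieces of about 40–175 mg from a consistent site and submerge them at once. Consistent sampling limits regional differences.

3. Maintain 37 °C until loading, and keep specimens off ice. Warm, fed mouse brown and inguinal fat retains approximately fresh basal output. Chilling lowers it, and brown fat can lose about half even in the mitochondrial buffer BIOPS. Brief rewarming is no dependable remedy, and room temperature is untested.

4. Record excision times and load within six hours, since longer waits are unvalidated. Balance donor groups across collection order where possible, so that delay cannot mimic a metabolic difference.

5. Weigh each piece and bring the total to 200 µL with assay DMEM, treating 1 mg as 1 µL. A 90 mg piece needs 110 µL. Equal fills keep oxygen availability comparable.

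6. Add any agonist, seal immediately and allow about 45 minutes for thermal equilibration. Subtract medium-only blanks to remove background, then calculate heat per gram over a shared window. End it before cumulative curves flatten, because output can fade in sealed vials.

7. Validate by running held pieces beside comparable tissue excised just before loading. Across several donors, estimate the held-to-fresh basal ratio and its confidence interval. Proceed only if the interval excludes a loss large enough to affect your conclusions.

8. Never approve a holding condition because isoproterenol worked. Chilled mouse brown fat reaches its usual stimulated output from a depressed baseline, so poor preservation can actually increase the fold response.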